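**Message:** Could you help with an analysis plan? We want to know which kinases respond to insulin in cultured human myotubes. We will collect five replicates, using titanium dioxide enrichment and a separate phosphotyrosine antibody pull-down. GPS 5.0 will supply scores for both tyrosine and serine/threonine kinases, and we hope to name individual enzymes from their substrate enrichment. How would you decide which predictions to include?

**Reply:** The usual fear is that scarce phosphotyrosines will be swamped, but your separate pull-down addresses it. I would think harder about using a confidence filter to prepare categories that you then need to tell apart. Such a filter separates categories only if it removes their common members proportionally faster than their unique ones. If the common members score best, it blurs them.

Your two kinase classes fall on opposite sides of that line, which you couldn't guess from the settings. GPS serine/threonine sets separate as you tighten. Its tyrosine sets converge, even across distant families, possibly because much-studied sites score well under many models. With high stringency throughout, a response driven by the insulin receptor could also be credited to kinases that did nothing.

Choose a cutoff for each class separately. Get unfiltered scores on one reference proteome and keep the known phosphosites. Try false-positive rates of 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. Each time, count the kinases that share about half or more of their combined sites with some partner. At the strictest settings, also see whether sites recorded in more databases collect more kinases, a sign of study bias. Keep whichever cutoff gives the least overlap with enough coverage, probably 15% for tyrosine and 2% for serine/threonine, and name inseparable kinases together.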